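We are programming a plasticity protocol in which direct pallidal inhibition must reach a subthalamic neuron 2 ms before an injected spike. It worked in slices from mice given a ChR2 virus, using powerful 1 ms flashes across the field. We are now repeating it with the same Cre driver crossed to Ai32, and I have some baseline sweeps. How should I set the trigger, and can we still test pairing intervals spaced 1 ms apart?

Move the flash earlier as needed, and provisionally keep your 1 ms spacing. Reporter expression can postpone the current, so the old trigger may miss. Widening the spacing would needlessly sacrifice resolution, because a consistent delay does not broaden the onset distribution.

Measure onset latency on individual Ai32 sweeps, then set flash time = spike time − 2 ms − mean latency. With your bright flashes, expect jitter close to the viral value. That expectation has limited support outside striatum, so confirm that each cell's onset standard deviation is well below 1 ms.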